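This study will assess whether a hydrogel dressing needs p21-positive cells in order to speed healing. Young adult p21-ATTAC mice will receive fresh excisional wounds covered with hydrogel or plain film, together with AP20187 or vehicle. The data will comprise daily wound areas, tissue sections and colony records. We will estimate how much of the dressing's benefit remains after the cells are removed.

The primary analysis will use confirmed homozygotes given 2 mg/kg or vehicle shortly before wounding. Single-copy animals may clear cells poorly, and later dosing misses a response that begins from stored mRNA at about 90 minutes. We will test the dressing-by-drug interaction on days 1–3, using area divided by day 0 area. Null findings in heterozygotes will prompt repetition in homozygotes. Because reports are inconsistent, interpretation will require demonstrated depletion under both dressings, assessed by p21 protein staining at 24 hours in dermis and epidermis separately.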